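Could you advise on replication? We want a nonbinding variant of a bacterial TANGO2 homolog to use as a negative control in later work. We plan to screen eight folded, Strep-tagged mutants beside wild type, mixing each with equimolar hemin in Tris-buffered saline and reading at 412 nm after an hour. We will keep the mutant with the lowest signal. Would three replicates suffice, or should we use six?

Before counting replicates, notice that you are selecting for failure at a single checkpoint, among subjects that may just have been slowed. Delayed and absent responses score alike there, however precisely you measure them. In nicotine research, some rats dismissed as non-learners after early training would go on to prefer the drug lever if advanced to a later stage in which each dose costs more presses.

Your lowest scorer could be such a latecomer, and might then bind heme during the very experiments in which it is supposed to be inert. Even wild type may look blank. With ferric hemin, a protein of this family can need over four hours to produce its Soret peak, while dithiothreitol (DTT) yields a stronger peak sooner. That timing is known mainly from one protein, and mutants could be slower still.

I would start with three replicates and spend the spare protein on a second condition. Test every variant at 10 µM with 10 µM hemin, both with and without 5 mM fresh DTT. Incubate in the dark at 20 °C and take full spectra hourly for six hours, subtracting hemin-only and protein-only controls treated identically. Keep apparent negatives longer if wild type is still rising. Choose a mutant only if it stays flat near 412 nm in both conditions, well after wild type has given a clear peak.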